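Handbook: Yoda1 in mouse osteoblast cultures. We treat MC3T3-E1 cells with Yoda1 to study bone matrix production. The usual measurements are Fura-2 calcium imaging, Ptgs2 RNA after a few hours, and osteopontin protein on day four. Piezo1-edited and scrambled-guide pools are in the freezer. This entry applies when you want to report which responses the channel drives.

1. Carry both pools through every assay. Even four-day Yoda1 effects often require Piezo1, but a silent calcium trace cannot exclude slower routes. Published outcomes are mixed, so check yours.
2. Run several doses with time-matched vehicle in at least three independent experiments. Compare untreated levels, since editing may shift them.
3. Genotype low-passage pools and confirm calcium loss through the highest dose at each passage, because functional cells can expand. Verify that ATP and an unrelated marker inducer still work.
4. Compute R = log(treated/vehicle in knockout) / log(treated/vehicle in control) separately for RNA and protein, because a blunted early transcript can accompany a persistent protein response. Zero is fully dependent and one is independent.
5. Report intervals, since small control responses destabilize R, and test genotype by treatment, matched by experiment.
6. Claim only the eliminated share for Piezo1, and confirm it with siRNA to guard against editing artifacts.
7. Retest residuals in validated null clones before calling them off-target, as pools may contain responsive cells.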